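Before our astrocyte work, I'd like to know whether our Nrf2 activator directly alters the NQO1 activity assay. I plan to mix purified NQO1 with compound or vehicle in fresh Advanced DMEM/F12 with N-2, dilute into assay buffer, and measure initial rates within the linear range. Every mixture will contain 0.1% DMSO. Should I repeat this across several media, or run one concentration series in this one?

Most people would ask about solvent effects, but your DMSO is matched throughout. I looked harder at the background, because a control that is already receiving the treatment's equivalent makes a real effect look small. Cancer cells can remain inhibited after a kinase drug is rinsed away, possibly by retaining it, and so appear overly tolerant of another dose.

Your medium can likewise raise Nrf2 activity in human astrocytes, hiding Keap1-directed activators in co-culture, which is why induction experiments should try Neurobasal/B-27. However, that requires living cells that transcribe genes and make more enzyme. Your tubes hold a fixed amount of purified NQO1 and no Nrf2 pathway. Run the single concentration series in the medium you have, with the ordinary enzyme-free blanks, and compare rates with vehicle.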